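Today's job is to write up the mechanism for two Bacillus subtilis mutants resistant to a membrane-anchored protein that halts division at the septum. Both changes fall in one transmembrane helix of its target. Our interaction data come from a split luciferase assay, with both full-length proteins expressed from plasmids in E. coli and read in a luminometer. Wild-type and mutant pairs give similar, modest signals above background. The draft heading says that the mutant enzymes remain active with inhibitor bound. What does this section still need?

I should image the inhibitor in the Bacillus mutants before keeping that heading. A luminometer gives me numbers, but I am still measuring overexpressed, full-length proteins in another host. Such a signal can survive loss of septal recruitment, possibly through excess protein or additional contacts. The evidence for that is thin and comes from two-hybrid assays, so I need to check our system directly.

With each allele at the native locus, I will score the fraction of independently marked division rings containing fluorescent inhibitor. Diffuse inhibitor beside intact rings means failed recruitment, provided a blot shows intact fusion at similar levels.

Next I will use truncations and domain swaps to find a stable segment that localizes by itself, whether or not it blocks division. If one exists, it goes into the luciferase assay against each target, beside the full-length inhibitor, followed by co-immunoprecipitation in Bacillus.

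Lost localization, weaker segment binding and normal length without inhibitor would change my heading to impaired recruitment. Persistent recruitment or short cells would send me back to tolerance or activation.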